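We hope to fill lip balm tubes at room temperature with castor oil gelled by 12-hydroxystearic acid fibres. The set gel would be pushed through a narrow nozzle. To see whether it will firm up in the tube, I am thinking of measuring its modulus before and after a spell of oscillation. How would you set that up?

Most people would choose one strain that makes it flow. However, fibrillar silicone gels can recover almost wholly from 100% but only to about a tenth of their measured G′ after prolonged 700%. Deeper network damage, slip, edge cracking and sample loss are all candidate explanations.

Your castor oil gel may or may not follow suit. Shear fresh portions at 100% and at a severe strain reflecting the nozzle, perhaps 700% initially, using equal timings and one linear probe strain. Calculate 100 × final G′ / starting G′, and get both values before approving cold filling.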